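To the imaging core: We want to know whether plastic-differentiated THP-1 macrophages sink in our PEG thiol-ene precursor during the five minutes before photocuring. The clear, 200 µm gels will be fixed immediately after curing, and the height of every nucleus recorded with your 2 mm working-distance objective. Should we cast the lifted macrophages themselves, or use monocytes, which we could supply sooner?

Reply: Imaging depth won't limit you, since that objective easily spans such a thin, clear gel. Your options do send different cell states through one chemical stress, and tolerance can change with state. Pre-differentiated THP-1 cells can survive photocuring poorly, possibly owing to radicals. Results vary by lab, so for a culture experiment you would check survival, and normally embed monocytes before applying 200 nM PMA for 72 hours.

For that loss to mislead you, however, the readout must depend on the cells staying alive. Your cells do their sinking before the light comes on, the network traps them, and you fix at once. A fatally injured cell has the same height as a healthy one. Monocytes, meanwhile, may settle at a different rate. Cast the lifted macrophages, and send us the fixed gels.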